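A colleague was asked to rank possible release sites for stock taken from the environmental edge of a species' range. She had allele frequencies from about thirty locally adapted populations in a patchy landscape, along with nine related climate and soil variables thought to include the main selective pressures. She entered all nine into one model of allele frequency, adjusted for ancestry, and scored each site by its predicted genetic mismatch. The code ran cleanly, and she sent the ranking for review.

The mismatch score is reasonable, but the coefficients behind it should be refitted one variable at a time. Thirty populations give a joint model little information for apportioning effects among correlated predictors. Its estimates can be noisy enough to rank sites worse than simple environmental distance does. Separate fits count shared effects more than once, which tends to be the smaller error when the drivers are among the predictors.

She should standardize the variables, carry that scaling over to the release sites, and retain all SNPs passing quality and frequency filters. After choosing the number of latent factors from a genetic PCA, she should run nine single-variable latent factor mixed models. Their effect vectors become the columns of one matrix B, with L rows for SNPs. Each site's geometric offset is then dᵀBᵀBd/L, off-diagonal terms included, where d is its environmental difference from the source. Smaller values suggest better establishment.

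Because the benefit is unconfirmed in real populations, she should drop each population in turn and compare her rankings with squared Euclidean distance, reporting any conflicts as uncertainty.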